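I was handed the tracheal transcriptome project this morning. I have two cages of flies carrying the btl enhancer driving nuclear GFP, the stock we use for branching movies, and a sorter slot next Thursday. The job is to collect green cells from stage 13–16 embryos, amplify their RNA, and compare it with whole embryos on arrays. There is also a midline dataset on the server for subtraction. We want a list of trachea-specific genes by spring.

Watching movies, I only notice tubes. The sorter will also take btl-labelled amnioserosa, lateral ectoderm and endoderm, which midline subtraction won't remove. I should expect trachealess merely to double, so I need another enhancer, or two labels sharing only trachea.

Constructs may vary, so I'll image ours and any replacement at high gain across these stages. Thursday becomes a pilot, with qPCR against whole embryos for each glowing tissue and one dark one. If unwanted markers match tracheal enrichment, I'll reject that label. Meanwhile, I'll call these cells reporter-positive.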